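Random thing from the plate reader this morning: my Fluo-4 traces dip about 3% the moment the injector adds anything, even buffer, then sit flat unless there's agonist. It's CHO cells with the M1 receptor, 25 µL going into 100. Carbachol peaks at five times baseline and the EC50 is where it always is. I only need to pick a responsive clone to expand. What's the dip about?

It's almost certainly a harmless addition artefact. Adding 25 µL to 100 changes the liquid height and meniscus and dilutes any fluorescent background outside the cells, so the reader collects slightly less light. The jet can also dislodge a few cells, giving a similar step down.

Since buffer does it too, the trace stays flat afterwards, and carbachol gives a fivefold peak with its usual EC50, there's nothing to fix. A 3% step won't affect which clone you choose.

Rank the clones by peak over preinjection baseline, subtracting the buffer response and comparing wells of similar confluence. Expand a strong responder that grows well, and freeze a couple of runners-up in case it loses expression.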